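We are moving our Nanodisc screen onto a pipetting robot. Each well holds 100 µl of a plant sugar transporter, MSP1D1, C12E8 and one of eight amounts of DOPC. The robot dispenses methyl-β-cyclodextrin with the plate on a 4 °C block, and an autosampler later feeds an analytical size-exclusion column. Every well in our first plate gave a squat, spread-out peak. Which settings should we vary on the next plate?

Most people would widen the lipid range or lengthen the hold on the block. Both leave every well assembling cold. Although DOPC is fluid at 4 °C, rapid detergent capture by cyclodextrin gives fewer, less uniform discs there, probably because lipid exchange cannot keep up. Change the block temperature first.

Program 5 minutes of prewarming at 30 °C, and check that the liquid actually reaches it. Use glycerol-free buffer. Calculate each well's C12E8 separately, including detergent from the lipid stock and protein concentration step, with 1% equal to 18.6 mM. Dispense an equimolar dose of cyclodextrin in one stroke and mix immediately. Hold for 10 minutes at 30 °C, and cool afterwards. Transfer the samples for a 20-minute spin at 100,000 × g and 4 °C, then inject them cold without detergent.

Rank the wells by peak height and width at 280 nm, including one without added lipid. The benefit is known from empty discs and may differ for your transporter, so run a cold control and check that the warmed protein retains activity.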